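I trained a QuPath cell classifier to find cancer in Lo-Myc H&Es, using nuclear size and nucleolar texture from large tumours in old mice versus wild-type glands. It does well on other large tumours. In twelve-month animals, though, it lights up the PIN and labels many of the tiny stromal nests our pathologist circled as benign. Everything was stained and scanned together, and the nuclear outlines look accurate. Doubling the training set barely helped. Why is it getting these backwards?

Your classifier has most likely learned to recognise marked nuclear atypia, which doesn't rise steadily in Lo-Myc. Nuclei and nucleoli are very large in PIN, smaller in cribriform lesions and blander still in tiny invasive nests, then become striking again in large tumours. What separates cancer from PIN is invasion into stroma, and nuclear measurements can't see that. Neither PIN nor early invasion was in your training set, so more of the same couldn't help.

To confirm, plot nuclear area and your main texture features for wild-type glands, PIN, circled nests and large tumours. I'd expect PIN to overlap with tumour and the nests to sit nearer normal.

Then I'd rebuild it this way:

- Train on twelve-month animals, with separate normal, PIN, cribriform PIN, invasive and stromal classes, balanced so the rare nests count.
- Add context with smoothed features at roughly 25 and 50 µm. Alternatively, segment epithelium with a pixel classifier and flag small, isolated islands by size and shape.
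- Hold out whole mice for testing and score detection per nest, since large glands swamp per-cell accuracy.

Check a few nests on adjacent sections with SMA and keratin 5 or p63, because tangential cuts through benign glands or PIN can mimic them. Cribriform PIN can lose its SMA too, so reserve definite carcinoma for infiltrating glands without basal cells and label apparent microinvasion separately. If H&E performance stays poor, let QuPath measure PIN and cancer together as neoplastic area, and have your pathologist count invasive foci blind.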